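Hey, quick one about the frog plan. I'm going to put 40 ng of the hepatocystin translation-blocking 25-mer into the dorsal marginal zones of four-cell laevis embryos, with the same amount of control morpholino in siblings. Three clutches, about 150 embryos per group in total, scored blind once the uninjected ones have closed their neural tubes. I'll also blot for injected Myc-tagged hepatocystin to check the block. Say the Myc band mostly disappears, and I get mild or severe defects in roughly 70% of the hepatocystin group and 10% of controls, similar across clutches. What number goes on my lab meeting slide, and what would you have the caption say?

Let's put the two groups side by side and ask what cancels. They share clutches, injection site, dose and scoring time, so needle damage and general morpholino burden should be about equal. The 10% in controls measures that background, and it would have to be seven times higher in the hepatocystin group to explain our result.

What doesn't cancel is sequence. The control can't reproduce off-target effects of this particular 25-mer, and although 40 ng is an ordinary laevis dose, those remain possible. The Myc blot, provided the construct carries the target site, shows that we can block the injected message, but it doesn't measure endogenous protein. This limits how firmly we attribute the defects to hepatocystin loss, without changing the observed frequency.

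So we put 70% versus 10% on the slide, an excess of about 60 percentage points, with each clutch plotted and mild and severe shown separately. Our caption can read: "Dorsal injection of hepatocystin morpholino (40 ng, four-cell stage) caused mild or severe defects in about 70% of embryos, versus 10% with control morpholino (about 150 per group, three clutches, scored blind at sibling neural tube closure). The morpholino strongly reduced injected Myc-hepatocystin." Rescue with morpholino-resistant mRNA is our next step for establishing specificity.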